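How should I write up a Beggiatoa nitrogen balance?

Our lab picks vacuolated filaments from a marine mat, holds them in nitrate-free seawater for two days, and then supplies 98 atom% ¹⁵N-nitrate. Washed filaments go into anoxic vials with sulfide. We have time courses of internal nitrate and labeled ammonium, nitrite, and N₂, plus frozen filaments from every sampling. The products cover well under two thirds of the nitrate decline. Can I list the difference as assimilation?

Numbers like these arise when fresh tracer mixes with nitrate that the vacuoles already held. Two days without a supply need not empty them, and washing cleans only the outside. Both isotopes then contribute to the nitrate decline, but only ¹⁵N counts toward your products. A pool that is one third to one half labeled makes yields look two to three times too small.

You therefore need the actual enrichment inside the filaments.

1. Take at least three replicates per batch from the washed filaments frozen at time zero. Release their nitrate with repeated freeze-thaw cycles, and subtract nitrate carried in adhering water.
2. Split each extract and measure total nitrate in one portion. In the other, remove existing nitrite, reduce nitrate to nitrite with cadmium, convert that to N₂ with sulfamic acid, and quantify ¹⁵N by isotope ratio mass spectrometry.
3. Work out each batch's labeled fraction, f = ¹⁵N-nitrate / total nitrate.
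4. For every product, compute yield = rise in excess ¹⁵N / (f × decline in total internal nitrate). Count gas as excess ²⁹N₂ plus twice excess ³⁰N₂, and carry the error in f into the result.
5. Add the ammonium, nitrite, and gas yields. Only what is still absent is a candidate for assimilation or leakage.

A single f works only if it stays constant. Verify that the filaments took up no external nitrate, or measure f in your later samples too. Products should accumulate as the store shrinks, and their corrected sum should not be significantly above 100%.

If the frozen material proves unusable, present yields based on 98 atom% as lower bounds, show them over a plausible range of f, and consider unlabeled product first. Evidence on typical labeling is sparse, so do not borrow a value. Bacteria accompanying mat filaments can create real additional sinks, but those need direct measurement, as does assimilation.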